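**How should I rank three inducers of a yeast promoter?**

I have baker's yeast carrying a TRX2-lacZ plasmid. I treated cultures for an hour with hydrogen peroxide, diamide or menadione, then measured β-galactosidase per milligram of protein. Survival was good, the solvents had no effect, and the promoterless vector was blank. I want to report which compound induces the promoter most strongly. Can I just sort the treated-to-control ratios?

**Best answer**

Rank the compounds by mRNA. Oxidants can inactivate β-galactosidase and may slow its translation, each to a different degree, so your strongest inducer could come last. Survival, solvent and promoterless controls cannot reveal this.

Take RNA and extract from the same flasks, using at least three independent cultures. Run quantitative RT-PCR for lacZ, native TRX2 and a reference that stays steady under treatment, including reactions without reverse transcriptase. With ΔCt = Ct(target) − Ct(reference) and near-perfect efficiency, fold induction is 2^(ΔCt control − ΔCt treated).

Trust your enzyme ratios only at doses that pass two checks. First, incubate extract from untreated, LacZ-expressing yeast with each compound or its solvent for an hour. Include oxidant-only blanks, withhold reducing agents until the assay, and look for lost activity. Second, treat cells carrying a constitutive fusion and look for activity falling relative to lacZ mRNA. Any loss beyond replicate scatter is a failure.

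Report both readouts, but don't use the extract loss as a correction factor, because exposure inside cells differs.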